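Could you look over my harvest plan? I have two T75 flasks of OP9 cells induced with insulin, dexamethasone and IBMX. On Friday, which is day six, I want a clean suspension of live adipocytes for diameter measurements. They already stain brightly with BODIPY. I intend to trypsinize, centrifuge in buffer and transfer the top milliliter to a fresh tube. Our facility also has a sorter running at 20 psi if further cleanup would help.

The detail that matters is that these are OP9 cells at day six, which may form no floating layer even after long standing. Expect your adipocytes at the bottom, in a mixture of all stages about 7–40 µm wide, many exceeding 35 µm. Keeping only the top milliliter could waste the harvest. Other cultures, including mouse ear mesenchymal, C3H10T1/2 and human marrow stromal cells, can give floating adipocytes, and the cause of the difference is unknown.

Begin by putting aside a thoroughly mixed sample of the unspun suspension. Centrifuge the rest gently, and save both pellet and supernatant. Examine each, along with the surface, using a nuclear stain beside your BODIPY to distinguish cells from oil drops.

Next, compare cell numbers and diameter histograms between the pellet and the unspun sample, particularly beyond 30 µm. The support for OP9 pelleting is qualitative, so this is how you learn your own recovery. If the large end has thinned, search the upper fractions and watch for loose lipid from burst cells. Call cells mature from their width and droplet pattern together, since many small cells will also be BODIPY-positive.

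If you do get a layer on top, lift it off and wash it. For adipocytes in the pellet, or a specified diameter range, separate by size. Avoid your sorter, because at 20 psi you could lose virtually every cell above 30 µm. A deterministic lateral displacement chip, which deflects big cells through an array of posts, should preserve about nine tenths of them or more.

For OP9, use 42 µm gaps and a row shift of one fifteenth to divide the cells at about 19 µm, confirming that cutoff with your own suspension. Filter the feed and keep it stirred. The product emerges about forty times more dilute, so concentrate it with a gentle spin before measuring.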